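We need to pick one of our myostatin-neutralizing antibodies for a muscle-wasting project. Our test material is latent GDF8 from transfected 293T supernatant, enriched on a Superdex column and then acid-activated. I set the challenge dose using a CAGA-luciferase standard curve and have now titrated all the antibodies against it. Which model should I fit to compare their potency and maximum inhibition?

Your luminescence arises from GDF8 plus any host factors that acid activates. Calibration and untreated wells cannot separate them, so a fully neutralizing antibody could appear partial.

Run non-saturating dilutions with and without 100 nM GASP1, a selective GDF8/GDF11 blocker, checking that it silences mature GDF8. After interpolation, specific activity equals (concentration without GASP1 − concentration with it) × dilution. Compare the remainder with an acid-treated, matched empty-vector purification, and confirm acid-free activation on cells expressing the protease TLL2. Then reset your dose and fit four-parameter logistic curves to GASP1-sensitive equivalents.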